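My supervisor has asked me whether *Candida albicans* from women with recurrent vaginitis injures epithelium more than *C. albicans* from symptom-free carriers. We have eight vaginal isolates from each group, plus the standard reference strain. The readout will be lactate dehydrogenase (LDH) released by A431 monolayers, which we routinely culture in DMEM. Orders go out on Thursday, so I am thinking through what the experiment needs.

Ordinarily I would infect in the cells' own medium without serum, but DMEM leaves most vaginal isolates as yeasts or stubby germ tubes. Without hyphae delivering candidalysin, both groups could sit at baseline while the unusually filamentous reference made the assay look sound. I might report "no difference" without having tested the question.

So phenol red-free RPMI-1640 goes on the order. After growing confluent monolayers in RPMI and starving them overnight, I'll use it without serum for both the medium change and the inoculum, 100 µL each. One yeast for every hundred epithelial cells, left for 24 hours at 37°C under 5% CO₂, should resolve the isolates. Whether a heavier dose would rescue DMEM is unknown, so I won't gamble on that.

I'll measure LDH in gently cleared supernatants, subtract the plate's uninfected value, and express the remainder as a percentage of the similarly corrected reference. First, though, a small pilot must show hyphae, intact uninfected cells and repeatable isolate signals. The groups may still overlap, since symptoms do not reliably track damage.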